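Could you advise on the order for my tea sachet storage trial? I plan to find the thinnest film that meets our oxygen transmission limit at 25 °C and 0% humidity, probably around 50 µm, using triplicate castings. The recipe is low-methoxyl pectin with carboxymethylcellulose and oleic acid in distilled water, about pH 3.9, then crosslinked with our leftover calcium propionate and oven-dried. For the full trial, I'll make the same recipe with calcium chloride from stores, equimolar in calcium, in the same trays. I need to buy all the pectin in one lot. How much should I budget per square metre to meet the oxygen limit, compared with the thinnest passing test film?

Does equal calcium give an equal film? Only if the anion does nothing. Could chloride's attraction for water matter? It could in storage, but it should matter little in a test at zero humidity. Using the same trays also keeps casting geometry comparable.

What does the mixture do to the salt? At pH 3.9, pectin and carboxymethylcellulose still carry many protonated acid groups. Propionate takes up those protons, raises the pH and frees more sites to bind calcium. The resulting propionic acid can evaporate in the oven, which pulls the exchange further. So your test salt acts as a base and partly leaves the film.

Would chloride do the same? No, it accepts essentially no protons. Calcium binding can instead lower the pH, and much of the chloride stays behind as the film concentrates. I would expect a more acidic film with more residual salt and a different network. The oleic acid may also disperse differently, since higher pH favours calcium soaps.

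Does that change oxygen transmission? It easily could, though labs have reported mixed results on this. Salt crystals, uneven gelation or merged oil droplets can open paths through a thin film. I lean towards chloride needing more thickness, but I am unsure of the direction and cannot defend a multiplier. Triplicate propionate castings would not reveal the difference.

I would therefore not base a chloride order on the propionate result. Buy more calcium propionate and keep it for the full trial. Then I am fairly confident you can budget the same pectin per square metre as the thinnest passing film, plus your usual casting waste. Calculate that from the pectin poured divided by tray area. If you must use chloride, run the thickness series with it before ordering.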